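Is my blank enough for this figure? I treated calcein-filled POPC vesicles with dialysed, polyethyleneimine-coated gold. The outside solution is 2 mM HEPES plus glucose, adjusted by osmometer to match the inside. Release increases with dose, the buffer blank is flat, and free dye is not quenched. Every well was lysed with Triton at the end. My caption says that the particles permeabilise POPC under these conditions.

Keep the caption and use the blank you have. For each dose, calculate 100 × (F − Fblank)/(FTriton − Fblank), where F is the sample reading, Fblank is the particle-free reading at that time, and FTriton is the reading after lysis. Plot this percentage against the particle-to-lipid ratio.

A flat blank can mislead when people balance their calcein with something like 100 mM NaCl. Citrate-stabilised gold can make phosphocholine vesicles leak at that salt concentration while barely releasing anything in low salt. Because saline alone leaves the vesicles intact, the particles get all the blame for an effect that takes both. Those experiments need repeating with an uncharged osmolyte.

You balanced yours with glucose, which is uncharged, and your buffer is dilute. The release therefore already occurs without added NaCl, and a sucrose series would just exchange one sugar for another.

Give the medium and coating in the legend. Your data support permeabilisation under those conditions, although dye release by itself will not tell readers how the membrane opens.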